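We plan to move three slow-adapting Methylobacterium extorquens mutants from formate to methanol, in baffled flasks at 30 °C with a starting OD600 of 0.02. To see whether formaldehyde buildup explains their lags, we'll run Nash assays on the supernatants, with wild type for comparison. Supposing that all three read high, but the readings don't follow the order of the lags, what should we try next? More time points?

**Best answer:** Before adding samples, look at where they come from. Your hypothesis concerns the inside of a cell, and you are measuring its surroundings. A metabolite collects outside when cells are overfull, but also when cells with ordinary contents hold on to it poorly. Sampling more often can't separate those cases.

Your mutants could include both kinds. One that sheds formaldehyde easily would be scored as poisoned, when it might be short of carbon. Even a perfect match with lag length wouldn't help, since either problem could delay growth.

A lagging M. extorquens mutant can release several times as much formaldehyde as wild type while its internal pool and viability stay normal, so measure those two next. Raise the inoculum to an OD600 near 0.2 to get enough biomass during the lag. Every two to three hours, plate for colonies and pellet 5 mL of each strain, wild type included, at 16,000 × g. Remove all the supernatant and save it for Nash. Bead-beat the pellet in a small, recorded volume of Tris-saline, clear it, and run a Purpald assay against fresh 0.1–100 µM standards. Multiply the lysate concentration by the resuspension volume and divide by total cell volume. Pursue toxicity in the mutants whose internal level exceeds wild type's as their colony counts fall.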